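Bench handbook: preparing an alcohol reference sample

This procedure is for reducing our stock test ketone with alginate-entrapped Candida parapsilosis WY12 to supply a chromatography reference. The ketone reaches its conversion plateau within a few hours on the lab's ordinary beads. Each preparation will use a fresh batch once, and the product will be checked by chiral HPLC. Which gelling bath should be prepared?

1. Consider the substrate's speed first. Calcium beads give up conversion to zinc beads on sluggish piperazine ketones. This ketone levels off within hours, so either would finish at nearly the same point.
2. Prepare the normal calcium chloride bath, because zinc would create metal waste for almost no extra alcohol.
3. Drip in the cell slurry, cure and wash as usual, so that the beads are firm and free of excess salt.
4. Shake with the ketone until conversion levels off. Longer incubation adds little, so filter off the calcium beads and extract the product.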